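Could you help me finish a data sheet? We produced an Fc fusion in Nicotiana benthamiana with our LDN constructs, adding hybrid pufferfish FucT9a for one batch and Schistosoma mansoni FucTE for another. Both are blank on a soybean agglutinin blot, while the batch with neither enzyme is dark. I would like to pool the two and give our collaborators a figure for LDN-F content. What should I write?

Keep them apart for now. Those blank lanes may mean different things, because the lectin misses absent GalNAc as well as masked GalNAc. I expect mostly LDN-F from FucTE, but limited LDN-F and considerable fucosylated terminal GlcNAc from FucT9a. This pattern comes from only one carrier in this plant, so test yours.

1. Probe all three batches with anti-LDN-F to rank them.

2. Prepare PNGase A glycans with an anthranilic acid label. Run negative-mode spectra before and after joint digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase.

3. Look for m/z 1860 and 1657, which are single LDN-F and fucosylated GlcNAc on the xylosylated, fucosylated core. Both withstand digestion, so the 203 Da gap is what separates them. Include 1714 as LDN-F only if it survives.

4. Divide each product's intensity by the post-digestion glycan total. Make sure the control digests completely and the order matches the antibody blot.

Give each batch its own approximate figures. Put fucosylated GlcNAc on a separate line, and tell your collaborators that fucose-recognizing receptors might respond to it.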